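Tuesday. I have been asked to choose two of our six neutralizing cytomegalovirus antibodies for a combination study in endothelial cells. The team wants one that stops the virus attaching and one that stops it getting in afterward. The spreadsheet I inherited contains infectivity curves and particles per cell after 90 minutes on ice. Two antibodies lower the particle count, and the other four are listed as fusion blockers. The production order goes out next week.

I should retest those four at 37°C before picking a partner. Cold counts may reflect only tethering, so my supposed fusion blocker could weaken stable attachment, leaving us with two attachment inhibitors. Evidence on how common this is remains thin.

I will give endothelial cells pretreated, dual-labeled virus for 20 minutes warm, replace it with medium containing the same antibody, and fix 100 minutes later. Against an isotype control, I will compare total particles per cell and, separately, the share of capsids without envelope. I want a partner that preserves the first and lowers the second.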